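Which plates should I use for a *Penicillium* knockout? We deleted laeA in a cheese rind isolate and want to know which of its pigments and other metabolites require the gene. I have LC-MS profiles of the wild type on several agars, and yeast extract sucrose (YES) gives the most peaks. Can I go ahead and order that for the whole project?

**Best answer:** A metabolite profile comes from regulation and nutrition together, and a productive medium can override the need for a regulator. *Aspergillus niger* lacking LaeA still makes asperrubrol, atromentin and JBIR86 on YES but loses them on Czapek yeast autolysate (CYA) agar, making CYA the better single choice for that species. This may not carry over to your isolate, so first grow parent and knockout on both agars and compare peak areas within each. Order the medium on which the parent makes your compounds and the knockout reveals the losses.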